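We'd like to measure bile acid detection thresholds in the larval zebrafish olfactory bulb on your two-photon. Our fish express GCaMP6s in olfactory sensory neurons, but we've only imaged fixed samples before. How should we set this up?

Start with a pilot on 5 dpf larvae, ideally nacre, mounted unanaesthetised in 2% low-melting agarose with the nostrils freed. Practise mounting beforehand.

- Flow embryo medium past the nose at about 1 mL/min, switching stimuli without changing flow. Check arrival time with fluorescein afterwards.
- Image at 920 nm and 3 to 5 Hz, starting around 10 mW at the sample.
- Locate responsive glomeruli, usually dorsomedial, with 10 µM taurocholate, then wash thoroughly.
- Test tenfold steps from 0.1 nM up to 10 µM, with three 5 s pulses each, two minutes apart. Interleave blanks to catch flow responses and carryover.

Define threshold beforehand, for example the lowest dose exceeding the blank mean by three standard deviations in two of three trials, then collect eight to ten fish.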